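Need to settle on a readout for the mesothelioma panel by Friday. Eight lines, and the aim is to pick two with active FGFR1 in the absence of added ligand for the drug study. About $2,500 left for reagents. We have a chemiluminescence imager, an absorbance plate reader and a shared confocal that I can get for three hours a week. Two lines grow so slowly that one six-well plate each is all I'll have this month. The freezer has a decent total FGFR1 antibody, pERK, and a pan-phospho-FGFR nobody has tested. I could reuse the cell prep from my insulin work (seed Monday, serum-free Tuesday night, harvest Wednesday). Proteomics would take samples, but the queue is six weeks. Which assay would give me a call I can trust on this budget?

I'd blot for pERK with and without an FGFR inhibitor (100 nM PD173074 for one hour), adding phospho-FRS2 Tyr196 and total FGFR1. Pick the two FGFR1-expressing lines with the clearest reproducible drop.

Skip the serum-free night, which discards secreted ligand and can lower some cells' own FGF2 production. That may not hold in mesothelioma, so check by adding a starved pair for the faster lines. Otherwise, leave cells in unchanged 10% serum medium for 48 to 72 hours, spike in drug or DMSO, and lyse with phosphatase inhibitors. One six-well plate gives three pairs.

The inhibitor, phospho-FRS2 and total ERK antibodies, and FGFR1 siRNA should cost roughly $1,500. Confirm your finalists with the siRNA, since the drug also inhibits other FGFRs, and reserve a pair of wells from each slow line for that.

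If phospho-FRS2 is too faint, rely on pERK plus knockdown. The untested pan-phospho antibody can't identify FGFR1 by itself.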